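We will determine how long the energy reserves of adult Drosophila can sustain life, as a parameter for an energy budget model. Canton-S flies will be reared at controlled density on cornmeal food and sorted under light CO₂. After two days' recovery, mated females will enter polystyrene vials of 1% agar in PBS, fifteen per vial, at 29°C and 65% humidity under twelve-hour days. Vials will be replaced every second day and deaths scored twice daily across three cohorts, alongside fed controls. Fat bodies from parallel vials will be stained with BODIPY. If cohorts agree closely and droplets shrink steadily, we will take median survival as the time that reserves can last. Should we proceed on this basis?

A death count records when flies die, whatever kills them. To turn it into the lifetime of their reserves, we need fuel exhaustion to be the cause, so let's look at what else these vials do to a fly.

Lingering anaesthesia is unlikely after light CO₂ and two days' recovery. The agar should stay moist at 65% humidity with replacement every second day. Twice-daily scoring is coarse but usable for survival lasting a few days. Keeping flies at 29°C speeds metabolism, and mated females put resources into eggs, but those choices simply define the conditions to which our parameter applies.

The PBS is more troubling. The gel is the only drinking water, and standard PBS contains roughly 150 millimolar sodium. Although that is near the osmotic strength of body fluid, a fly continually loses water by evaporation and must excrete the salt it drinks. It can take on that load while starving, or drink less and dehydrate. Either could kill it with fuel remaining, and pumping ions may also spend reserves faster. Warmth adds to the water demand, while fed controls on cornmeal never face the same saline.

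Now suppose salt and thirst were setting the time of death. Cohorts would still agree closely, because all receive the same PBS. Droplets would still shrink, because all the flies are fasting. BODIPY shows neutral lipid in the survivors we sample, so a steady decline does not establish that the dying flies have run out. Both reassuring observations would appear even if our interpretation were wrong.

What medium would remove calories and do no other harm? Plain water agar avoids the salt load, but supplies almost no minerals to replace those a fly excretes over days, so it might also shorten life. We cannot assume either gel is neutral, but we can test it. If fuel alone sets the time of death, survival should match across calorie-free media. If it differs, the shorter time reflects something besides reserves.

I would therefore not adopt the PBS median, and would make two changes. First, split each cohort among PBS agar, water agar and agar containing only the salts, trace metals and buffer of the defined holidic fly diet. That buffer's acetate carries a few calories, so include a pH-matched version without it. Second, measure triglyceride and glycogen in flies near death. We should use the longest calorie-free median only if those stores are nearly spent, and report it for mated Canton-S females on that medium at 29°C.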